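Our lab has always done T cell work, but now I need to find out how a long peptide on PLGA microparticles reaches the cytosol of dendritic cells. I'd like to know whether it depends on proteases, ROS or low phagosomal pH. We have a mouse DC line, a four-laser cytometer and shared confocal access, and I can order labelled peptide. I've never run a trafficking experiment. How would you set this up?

I'd establish a cytosolic delivery assay first, then add inhibitors, checking that each works in your cells. Labelled peptide alone won't do, because a cytometer can't distinguish cytosol from phagosome.

My choice would be split luciferase. Express LgBiT in the DC line, load particles with HiBiT-tagged peptide, and read live cells on a luminescence plate reader. Include DrkBiT to suppress extracellular signal. Add a little Alexa 647 peptide to measure uptake by flow, and confirm internalisation by confocal.

Start with 1 to 2 µm particles at five to ten per cell. Spin them on, pulse for 30 minutes, wash, and follow for six hours. Include empty particles, free peptide, cytochalasin D to block uptake, and detergent lysis for total accessible peptide.

Add inhibitors 30 minutes before the particles and keep them present:

- For pH, use 100 nM bafilomycin and, separately, 20 mM ammonium chloride. Even high doses of bafilomycin may leave enough acidity for escape, so unchanged delivery with it alone suggests only that strong acidification isn't needed. This varies between systems, so confirm neutralisation throughout the chase using particles carrying FITC and Alexa 647, calibrated in high-potassium buffers with nigericin. If only ammonium chloride blocks delivery, a mild pH drop may matter, although it also swells compartments and alters trafficking. Degrading PLGA makes its own acid, and DC phagosomes can be nearly neutral to begin with.
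- For proteases, use 10 to 20 µM E-64d with 10 µM pepstatin A, and confirm reduced digestion of particle-bound DQ-ovalbumin.
- For ROS, use 5 µM DPI and check with luminol. DPI also affects mitochondria, so confirm any hit by knocking out Cybb.

Run vehicle and viability controls, normalise to uptake, and repeat on three days. Raising pH also inhibits cathepsins, so if both pH and protease inhibitors block delivery, acid may simply be supporting proteolysis. Protease inhibitors can also increase signal by sparing the peptide.

If engineering the line is impractical, CCF4 with co-loaded beta-lactamase uses your violet laser, although it reports escape of the enzyme. Either way, use your T cells for confirmation, fixing the DCs first and including a minimal epitope control. Before starting, measure peptide leakage into medium, since PLGA's initial burst can leave you studying soluble peptide.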